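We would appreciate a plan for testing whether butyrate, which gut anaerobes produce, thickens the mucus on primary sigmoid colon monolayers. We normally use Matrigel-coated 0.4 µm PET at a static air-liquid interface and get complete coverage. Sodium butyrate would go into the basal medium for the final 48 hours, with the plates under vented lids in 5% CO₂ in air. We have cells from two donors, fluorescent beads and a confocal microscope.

The usual approach is Matrigel on 0.4 µm PET, and its weakness is that monolayers can break down at an anaerobic air-liquid interface, especially with bacteria. That situation calls for 8 µm PET with an anchored, dried collagen I film. Your plates are vented to air throughout, so the weakness does not apply. Keep your current inserts and proceed as follows.

1. Coat the membranes with 1% Matrigel for at least 30 minutes at 37 °C. Prepare at least three per condition for each donor.
2. Seed at your normal density and grow the cells submerged for about six days. Confirm confluence before going further.
3. Remove the apical liquid and maintain the air-liquid interface for four days. Supply basal Wnt/R-spondin/noggin medium adjusted to 20 ng/mL Wnt-3a, with 33 ng/mL vasoactive intestinal peptide. Keep these constant, because withdrawing growth factors thickens mucus and lowers viability on its own.
4. For the last 48 hours, assign inserts at random to vehicle or a short butyrate dose series. Match pH, added sodium and feeding times. Include low doses, since butyrate can inhibit proliferating colonic cells.
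5. Gently add 1 µm fluorescent beads in the same volume to every insert, and allow the same settling time.
6. Collect confocal stacks at preset central and peripheral positions, and measure from the cell surface to the beads. Mucus may be thinner centrally and some beads may enter it, so define the boundary rule beforehand.
7. Stain for dead cells and total nuclei, and scan the whole membrane. A dead-cell percentage cannot reveal cells that have already detached.
8. Average the positions within each insert, then compare doses with vehicle separately for each donor.

Thicker mucus with preserved coverage and viability would support an effect of butyrate, although two donors will say little about how widely it holds.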